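It would be easy to dismiss a fluke gene as unrelated to stem cells because it stays quiet after hydroxyurea is washed out. But prolonged high doses leave dividing cells scarce, possibly dead, even while the worms resume growing. The cells needed for a rebound may be missing.

I also read about a toxic protein that seems to pass between neurons. Its delivery vector may really be escaping from dying nerve endings and entering the next cells. In each story, damage from the treatment can masquerade as a specific result.

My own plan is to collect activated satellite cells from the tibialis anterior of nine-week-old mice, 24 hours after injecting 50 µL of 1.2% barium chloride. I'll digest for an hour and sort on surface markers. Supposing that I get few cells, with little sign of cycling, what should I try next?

I'd be tempted to digest longer or injure harder. Yet my satellite cells, like the fluke's, must withstand the treatment before they can respond. I would be seeing lost signal where the neuroscientists see extra, and might wrongly blame weak activation.

The volume is what to change. Injecting 50 µL eliminates most satellite cells by 18 hours and holds back division compared with 10 µL. Later regeneration hides this difference.

I'll use 10 µL, preferably from the outset, with uninjured controls and Pax7 sections to distinguish loss from poor extraction. I should still expect to lose about half, with only around a fifth of survivors Ki67-positive, so I'll pool muscles instead of raising the dose.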